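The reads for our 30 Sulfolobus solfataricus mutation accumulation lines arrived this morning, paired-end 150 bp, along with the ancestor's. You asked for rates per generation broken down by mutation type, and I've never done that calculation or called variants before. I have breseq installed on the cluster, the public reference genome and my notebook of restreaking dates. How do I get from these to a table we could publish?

Call mutations against the ancestor, then divide each class's count by the total generations across all lines.

- Trim reads with fastp and run the ancestor through breseq against your strain's GenBank reference. Incorporate its differences with gdtools APPLY.
- Run all 30 lines against that updated reference in consensus mode, looking for at least 30-fold coverage.
- Use gdtools COMPARE to spot shared calls, which suggest ancestral variants or cross-contamination. Inspect unassigned junctions, since this species has many active insertion sequences.
- Many of these elements duplicate their target on insertion, and breseq may report only that short duplication. Treat duplications matching your elements' target lengths (see ISfinder) as probable element insertions, or you risk inflating the small insertion rate. Check for element ends in clipped reads, and confirm representatives by flanking PCR, expecting a product roughly a kilobase longer than the ancestor's. Reclassify them, counting each insertion once, then tally with gdtools COUNT.
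- Estimate generations per transfer as log2 of the cells per colony, and multiply by each line's number of transfers. Ten million cells means about 23 generations. Dates alone won't give this, so start growing colonies to the usual restreaking age now, then resuspend and count about ten.
- For rates per site, also divide by the callable bases, excluding repeats and poorly covered regions from both counts and denominator. Use only GC or AT sites for the corresponding substitution classes.

For example, 60 mutations across 30 lines of 1,000 generations gives 0.002 per genome per generation.

Give the table rows for the six substitution classes, small insertions, small deletions, insertion sequence movements and larger rearrangements. Report counts, rates and exact Poisson 95% intervals (poisson.test in R), noting any unusually mutated lines separately.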